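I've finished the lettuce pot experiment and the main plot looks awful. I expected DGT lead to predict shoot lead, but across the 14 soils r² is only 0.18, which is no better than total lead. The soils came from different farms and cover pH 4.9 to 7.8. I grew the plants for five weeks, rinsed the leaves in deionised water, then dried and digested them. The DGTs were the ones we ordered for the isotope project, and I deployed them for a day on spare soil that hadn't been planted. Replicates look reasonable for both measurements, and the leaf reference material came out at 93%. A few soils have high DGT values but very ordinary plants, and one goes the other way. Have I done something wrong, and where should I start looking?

Not necessarily, since roots retain most lead and shoot lead is often hard to predict. I'd first check the binding layer, though. Isotope devices may contain TK100, which releases protons and can mobilise sorbed lead, giving high DGT values with ordinary plants. The excess varies with the soil, so no single factor corrects it. If yours are TK100, run Chelex alongside on the outliers and a few well-behaved soils, and compare pH beneath the devices with undisturbed soil after a day. If TK100 reads clearly higher, redo all 14 with Chelex, even the calcareous ones.

The high plant could be carrying soil dust, which survives rinsing. High Ti or Al in its digest would show that. Next time, cover the soil and water from below.

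Then plot on log axes and check the residuals against pH. If they follow it, include pH in the regression. Roots and fertiliser also change the soil, so try DGT on the harvested pots, and analyse any roots you kept.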